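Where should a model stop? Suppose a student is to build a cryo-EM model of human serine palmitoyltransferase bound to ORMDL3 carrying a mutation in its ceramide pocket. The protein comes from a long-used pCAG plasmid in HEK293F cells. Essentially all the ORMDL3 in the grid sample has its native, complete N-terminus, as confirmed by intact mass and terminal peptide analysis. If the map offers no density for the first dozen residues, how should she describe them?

Residues can be invisible because they move or because they are absent. Absence is a concern with ORMDL3 when a 14-nucleotide cloning remnant precedes the start codon, since most of the product is then apparently shortened and the construct needs recloning before regulation is studied. Here, however, the terminus is confirmed present in essentially every molecule. A ceramide-binding mutation can also leave an intact terminus unresolved. The usual reading therefore holds. The student should begin her model at the first well-supported residue and describe the preceding segment as flexible.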